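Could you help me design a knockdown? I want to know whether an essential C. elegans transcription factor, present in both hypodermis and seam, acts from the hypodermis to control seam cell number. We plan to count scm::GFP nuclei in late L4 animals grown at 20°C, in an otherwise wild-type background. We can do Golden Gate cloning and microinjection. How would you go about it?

Your experiment depends on separating two tissues in direct contact, in an animal able to pass silencing between cells. It is natural to expect them to share whatever either receives, but being able to transmit an effect doesn't mean that every source does so. Assuming that hypodermal RNAi must also deplete the seam could put you off a workable experiment, or lead you to credit the seam with a phenotype that arises next door.

For reasons unknown, a hairpin driven by a dpy-7 promoter, apparently the dpy-7syn1 variant, can strongly silence hypodermal GFP and leave scm::GFP undiminished. So start in the background you have. Use dpy-7syn1, as the native promoter's weak activity in dividing seam cells could confuse your result.

Assemble the promoter, an outron, the sense fragment, an intron spacer, the antisense fragment and the p10 3′UTR. A few hundred base pairs of exon without BpiI or Esp3I sites will serve.

Other labs' findings on spread are mixed, and modest seam knockdown isn't excluded, so first try a GFP hairpin against reporters in both tissues. Identify carriers with a red co-marker and set each tissue's exposure on their non-carrier siblings. If the seam dims, retest in sid-1. If it stays bright, target your factor and compare counts between carriers and non-carriers.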